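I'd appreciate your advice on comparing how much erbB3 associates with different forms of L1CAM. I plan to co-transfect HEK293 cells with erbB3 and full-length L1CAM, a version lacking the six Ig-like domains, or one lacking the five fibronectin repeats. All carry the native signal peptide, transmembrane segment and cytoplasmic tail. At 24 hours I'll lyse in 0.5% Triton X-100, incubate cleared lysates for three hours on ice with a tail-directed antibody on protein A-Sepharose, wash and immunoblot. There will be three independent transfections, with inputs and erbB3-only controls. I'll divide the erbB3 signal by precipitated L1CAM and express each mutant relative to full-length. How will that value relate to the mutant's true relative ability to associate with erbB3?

I'll start at synthesis. Each construct enters the ER with its native signal peptide and should anchor in the same orientation as usual. A mutant could misfold and stay there, contributing to the denominator while meeting erbB3 under different conditions. That would matter if a large share were retained. Removing whole blocks of independently folding domains is often tolerated, though, and erbB3 travels the same route, so I wouldn't assume severe retention. Mature and immature bands in the inputs will give an indication.

At the surface, L1CAM can be cleaved, releasing its ectodomain and leaving a tail-bearing stub that the antibody still captures. Deleting the fibronectin repeats may alter this cleavage. However, the stubs run separately on the gel, so they stay out of the denominator if I quantify intact protein. They would mislead only by carrying substantial erbB3 or crowding the antibody, which seems unlikely unless they dominate the blot.

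On lysis, some cytoskeleton-bound L1CAM goes into the pellet, but all three forms share the anchoring tail, so that loss should largely cancel. The common epitope likewise makes capture comparable, and the erbB3-only control reveals sticking to the beads. During incubation and washing, some erbB3 dissociates and is discarded. Cold slows this, but a weaker complex can lose proportionally more, exaggerating a real defect. That could change the fold difference appreciably, though it would usually preserve the ranking.

I therefore expect your value to track relative association in direction and rough size, with values near one indicating retained association and values near background indicating substantial loss. Detect L1CAM through the shared tail, use unsaturated intact bands, subtract the erbB3-only background, and confirm comparable inputs. Report it as relative co-precipitation, since 0.5 need not mean half the affinity.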